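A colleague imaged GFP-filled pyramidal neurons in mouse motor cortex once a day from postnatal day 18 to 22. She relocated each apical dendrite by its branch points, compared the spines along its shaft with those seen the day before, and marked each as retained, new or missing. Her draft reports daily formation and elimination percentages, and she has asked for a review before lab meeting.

A hasty verdict that her rates are inflated would discard a sound analysis. That concern applies to developing presynaptic puncta, which, even when large, move, split and merge within minutes. Relocation then reads as a loss plus a gain, so daily images support only net density, and tracking requires rapid movies.

She scored spines, however. These change shape but stay attached at their place on the dendrite, so position identifies them overnight. She should keep her matching and report new and missing spines, each divided by the previous day's total and multiplied by 100.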